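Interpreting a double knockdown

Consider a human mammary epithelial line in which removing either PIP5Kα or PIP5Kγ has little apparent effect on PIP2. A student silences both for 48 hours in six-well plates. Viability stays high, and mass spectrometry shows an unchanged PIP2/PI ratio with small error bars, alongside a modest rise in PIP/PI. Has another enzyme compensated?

That inference requires stable PI, and double knockdown can lower it, though how widely is unknown. Losing 20% of both PI and PIP2 leaves their ratio flat and lifts PIP/PI by 25% without any extra PIP.

Compare PI, divided only by its internal standard, between equally seeded wells, checking cell numbers. Unless its confidence interval excludes a meaningful shift, express standard-corrected lipids per cell or protein. Should these prove too noisy, declare the PIP2 change undetermined and run a 30-minute inhibitor dose series, verifying PI again.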